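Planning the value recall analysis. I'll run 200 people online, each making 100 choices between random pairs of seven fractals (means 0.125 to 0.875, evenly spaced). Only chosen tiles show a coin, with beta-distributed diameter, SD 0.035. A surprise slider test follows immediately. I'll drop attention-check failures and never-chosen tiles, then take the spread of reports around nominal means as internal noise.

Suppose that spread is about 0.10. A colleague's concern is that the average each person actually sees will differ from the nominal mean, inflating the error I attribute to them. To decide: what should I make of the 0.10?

Let's put a size on the colleague's concern. The average someone sees does differ from the nominal mean, with a standard deviation of 0.035 divided by the square root of the number of coins seen. With 100 choices over seven tiles, we average about 14 coins per tile, giving a discrepancy of roughly 0.009.

Independent errors add as variances, so we write the observed variance as 0.0100 and subtract about 0.00009. The remaining spread is 0.0996. For reward sampling to explain even half the variance, it would need a standard deviation of about 0.07, twice that of a single coin.

We should check the poor tiles, because people learn to avoid them and see fewer of their coins. Take the worst case, in which every tile is chosen just once, or people remember only the last coin. We then subtract 0.035 squared, about 0.0012, and the remaining spread is still 0.094. Choices that depend on lucky or unlucky early coins can shift the experienced average slightly, but with tiles spaced 0.125 apart and such tight rewards, that won't bridge the gap either. Never-chosen tiles are already excluded.

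We should also be clear about what we mean by internal. The spread includes everything between seeing the coins and setting the slider, so perception, memory, any pull towards the middle and response error all contribute. That limits a claim about memory alone, but these errors still arise in the participant.

So we can take the 0.10 as a sound estimate of participants' overall error in reporting learned values. Reward sampling inflates it by about 6% in the worst case and more realistically by around 1%. We can show the colleague by rescoring reports against each person's experienced mean, and we should expect to get about 0.10 again.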